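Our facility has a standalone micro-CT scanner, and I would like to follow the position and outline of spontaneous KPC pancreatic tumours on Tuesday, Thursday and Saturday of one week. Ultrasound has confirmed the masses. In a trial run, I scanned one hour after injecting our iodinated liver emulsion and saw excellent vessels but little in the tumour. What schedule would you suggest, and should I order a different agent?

If your emulsion is Fenestra LC, change the timing before buying anything. A vascular picture is expected at one hour and does not show that the stroma excludes the agent. KPC tumours take it up gradually, and iodine held in tissue will attenuate X-rays in a micro-CT just as it does in an irradiator's scanner.

Give the manufacturer's recommended dose by tail vein on Monday and take Tuesday's images about 24 hours afterwards. Expect an irregular mixture of intensities, from kidney-like to nearly liver-like. Use anatomy to tell the mass from liver and spleen, and outline its weakly enhanced areas too.

On Thursday and Saturday, inspect the residual contrast before considering another injection. A single dose can persist for six days or longer, with the rim becoming the brightest part. Keep the paler centre in your outline, and do not take that shift alone as a response to treatment.

Experience with this is slight, so match a few Tuesday scans to ultrasound and measure your own scanner's radiation dose. Any other lipid product needs its own uptake check.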